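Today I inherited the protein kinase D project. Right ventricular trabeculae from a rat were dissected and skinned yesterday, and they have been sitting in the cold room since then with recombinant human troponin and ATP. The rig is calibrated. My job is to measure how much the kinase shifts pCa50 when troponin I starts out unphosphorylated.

A morning baseline reflects leftover native troponin plus whatever happened to the new protein overnight. Retained kinases probably keep working in the cold, so I could be starting near one phosphate per troponin I, enough to mask my shift.

I will therefore dephosphorylate last. After washing out ATP and EGTA, I will apply lambda phosphatase (3,000 units/mL, rigor buffer, 1 mM MnCl₂) for an hour at room temperature, wash thoroughly in relaxing solution and record straight away. The mechanism is only inferred, so I will compare treated and untreated spares on Phos-tag blots.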